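A measurement that sums several contributions can miss a large change in one, because the rest outweigh or oppose it.

When an enzyme consumes fluorescent ATP, a change in its shape can increase the light emitted, while escaping product reduces it. If both occur together, the step can appear absent, probably through cancellation.

A drug that slowly delivers carbon monoxide can benefit mice with no measurable rise of the gas in the target organ. The assay also counts the plentiful gas naturally present, which probably hides the increment.

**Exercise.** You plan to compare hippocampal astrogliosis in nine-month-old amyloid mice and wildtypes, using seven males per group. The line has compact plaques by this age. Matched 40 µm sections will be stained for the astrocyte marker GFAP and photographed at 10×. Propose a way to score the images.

**Solution.** Each image holds several contributions that summing would confuse. Widespread astrocytes provide a baseline, like the natural gas. Clusters at plaques add signal, like the shape change, and GFAP loss elsewhere may remove it, like escaping product. Whole-hippocampus coverage can consequently dip below wildtype, and real astrogliosis be dismissed.

This isn't found in every lab, so check with two scores. Threshold once for total coverage, then size-filter that mask for clustered coverage. Start at 1400 µm², inspect pilot overlays, and fix the cutoff before comparing groups. Because the scores can move oppositely, present both for the dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.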